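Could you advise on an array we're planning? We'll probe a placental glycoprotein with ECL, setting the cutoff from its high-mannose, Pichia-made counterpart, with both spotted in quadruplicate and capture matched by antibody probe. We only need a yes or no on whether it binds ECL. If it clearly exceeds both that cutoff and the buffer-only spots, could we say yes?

Unequal loading is the usual objection, but your matched capture answers it. More interesting is the blank chosen for a missing ingredient, since it may give signal anyway and conceal a real effect. Virus particles without their envelope protein do this by clinging to bacteria, probably through leftover glycoproteins.

High-mannose yeast protein can likewise bind ECL, GSL-1 and EEL, even beating galactosylated protein with the first two. Reports are mixed, so anyone interpreting a negative should check their blank. But that error only raises the hurdle, and your sample would have cleared it. Lowering an inflated cutoff would leave it positive.

So yes: keep your cutoff, run the array as planned, and report that outcome as ECL binding.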